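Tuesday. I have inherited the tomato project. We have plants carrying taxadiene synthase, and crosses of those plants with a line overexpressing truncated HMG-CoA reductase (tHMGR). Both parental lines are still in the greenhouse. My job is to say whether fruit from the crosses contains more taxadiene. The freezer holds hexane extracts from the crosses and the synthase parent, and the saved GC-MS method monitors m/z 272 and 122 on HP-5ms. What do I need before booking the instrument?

I need to know what tHMGR does to this chromatogram by itself. In Nicotiana benthamiana, it raises a host compound that runs about 0.1 minute ahead of taxadiene and shares m/z 272, 257, 122 and 107. Our saved method could count that as product, and replicates would only repeat the mistake. I don't know whether tomato makes the compound, so I have to check.

The most useful sample is therefore one that nobody has extracted: fruit from the tHMGR parent, which has no synthase. I'll collect it at matching ripeness, along with wild-type fruit, and scan everything over m/z 30–300. Then I'll overlay 218, 203, 175 and 147 on the two usual ions and compare the front of the peak with a taxadiene reference.

If that parent is blank there and the crosses give clean taxadiene spectra, I can integrate normally. Otherwise, I'll alter the oven ramp until a mixture of the two parental extracts gives separate peaks, and measure only taxadiene. If I can't separate them, my answer is "undetermined."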